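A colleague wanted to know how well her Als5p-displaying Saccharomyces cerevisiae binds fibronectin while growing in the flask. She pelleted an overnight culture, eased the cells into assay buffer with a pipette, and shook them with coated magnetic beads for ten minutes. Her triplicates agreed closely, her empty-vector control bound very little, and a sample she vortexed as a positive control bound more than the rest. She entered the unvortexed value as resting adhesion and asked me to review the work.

Her resting value is probably too high, because the cells were pelleted. Als5p responds to force, which is thought to expose amyloid-forming segments that cluster the protein into high-avidity patches. One spin with gentle resuspension can raise initial binding by more than half. Her controls cannot reveal this: every replicate had the same spin, and partly activated cells still respond to vortexing.

The essential correction is to assay cells that have never been centrifuged. I suggested these steps.

1. Grow the cells in buffered medium that also serves for the assay. Synthetic medium with 50 mM MOPS at pH 5.5 works, although MES buffers better at that pH.
2. Read density on a separate aliquot and discard it. Dilute the culture gently with matching medium if needed.
3. Swirl just enough to suspend the cells, and slowly pipette 1 mL into each tube.
4. Add about one coated bead per ten cells. Shake at about 170 rpm for no more than ten minutes, keeping speed and time fixed, since the assay itself activates cells within roughly fifteen minutes.
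5. Collect the beads magnetically and wash once gently. Release the cells in 1 M NaOH for twenty minutes, remove the beads, and convert OD600 to cell number with your own calibration. The count includes cells bound to other cells.

She should run three treatments in the same medium, in triplicate, from at least two cultures: untouched (U), spun and resuspended (S), and spun, resuspended and vortexed for one minute at 2,500 rpm (V). U is the baseline, S/U is the pelleting artifact, and V/U is total inducibility. Empty-vector cells and an amyloid-impaired mutant should show no activation.

The artifact's size is poorly known across strains and spin settings, so she cannot simply rescale her old number. If her buffer is essential, she should first rehearse the transfer with the culture's own medium and accept it only if binding matches U within the precision she needs.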